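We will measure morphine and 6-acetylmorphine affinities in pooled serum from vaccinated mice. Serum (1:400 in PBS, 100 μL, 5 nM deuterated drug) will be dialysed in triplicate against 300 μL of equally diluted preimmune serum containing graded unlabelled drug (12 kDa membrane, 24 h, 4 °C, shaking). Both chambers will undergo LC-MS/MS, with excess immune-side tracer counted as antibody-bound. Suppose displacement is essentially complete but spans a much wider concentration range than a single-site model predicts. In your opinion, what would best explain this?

The best explanation is a mixture of antibody affinities. Each mouse makes many clones, and pooling widens the spread. Tight sites saturate at low competitor concentrations and weaker sites at higher ones, stretching displacement beyond the roughly 81-fold range expected between 10% and 90% for one site.

Could albumin supply the weak sites? At 1:400 it is only about 1 μM, and these drugs bind it weakly, so well under 1% should be bound. The preimmune chamber also contains the same amount, which cancels that contribution from the difference.

Fit a heterogeneous model, such as Sips, and report an average apparent affinity and heterogeneity index for each drug.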